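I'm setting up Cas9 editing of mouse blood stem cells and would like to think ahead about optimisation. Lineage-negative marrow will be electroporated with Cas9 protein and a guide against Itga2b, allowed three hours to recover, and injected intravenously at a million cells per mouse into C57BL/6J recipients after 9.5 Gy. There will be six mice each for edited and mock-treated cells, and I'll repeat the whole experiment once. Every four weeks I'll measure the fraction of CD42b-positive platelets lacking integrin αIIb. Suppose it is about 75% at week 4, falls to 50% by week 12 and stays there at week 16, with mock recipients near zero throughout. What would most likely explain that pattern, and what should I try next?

Mouse platelets last about five days, so each bleed reports on whichever cells are currently supplying megakaryocytes. At week 4 these are largely progenitors and short-term stem cells, whereas by weeks 12 to 16 long-term stem cells have taken over. Your pattern most likely means that long-term stem cells, which are mostly quiescent, were edited less efficiently, with about half their output lacking αIIb.

Surviving host marrow would also make αIIb-positive platelets, but it would have to supply about a third of the total to turn 75% into 50%. After 9.5 Gy and a million lineage-negative cells, a generous graft, the host share should be roughly 10% or less, shifting your plateau by only a few points.

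Next, compare your current protocol with overnight to 48-hour preculture in SCF and thrombopoietin before electroporation. Use a chemically modified guide, and titrate Cas9 dose and pulse settings against viability and indels in sorted CD150-positive, CD48-negative LSK cells. Transplant the best conditions and choose between them on the week 16 knockout fraction.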